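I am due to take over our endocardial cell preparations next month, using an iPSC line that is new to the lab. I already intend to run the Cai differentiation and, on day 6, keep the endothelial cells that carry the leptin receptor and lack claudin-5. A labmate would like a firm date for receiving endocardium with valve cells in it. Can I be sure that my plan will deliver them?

No, I can't promise that. I know that the day 6 pool from this protocol sorts into LEPR+ CLDN5− and CLDN5+ fractions, and that both live through replating. I also know that fetal human endocardium, valves included, is enriched for LEPR RNA, while CLDN5 RNA marks vessels. But enrichment of endocardium by this gate remains unproven, as does capture of valve cells. I could be slicing a gradient within one immature population, and our new line may not split the same way.

It is still the sensible first attempt. Taking every CD144+ cell keeps the CLDN5+ ones, and NPR3 would have me relying on a gene undetected in fetal valve endothelium.

I need a pilot with three samples: my chosen fraction, the CLDN5+ fraction and the unsplit pool. Mine should lead in ADGRG6, ART4 and TMEM108 and trail in PDGFB, A2M and PREX2. It must also express valve genes. I'll book that pilot now and give my labmate a date once it passes both tests.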